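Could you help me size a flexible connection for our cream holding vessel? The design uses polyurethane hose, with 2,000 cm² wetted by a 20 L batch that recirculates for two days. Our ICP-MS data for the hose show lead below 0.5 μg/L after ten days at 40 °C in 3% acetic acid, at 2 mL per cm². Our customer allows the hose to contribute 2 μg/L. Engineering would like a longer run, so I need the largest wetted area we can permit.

Measure release into 50% ethanol, the usual dairy simulant, before calculating any area. Some elastomers give up over a hundred times more lead to it than to acid, so your present figure could justify far too much hose. No conversion factor can supply the missing number.

1. Cut separate replicate pieces for 50% ethanol and 3% acetic acid. Keep the acid because it usually draws out more zinc and aluminium, and sometimes more lead.
2. Immerse them in polypropylene tubes at 2 mL per cm², counting cut edges, for ten days at 40 °C. Your contact exceeds a day, and a clean 24-hour reading can precede a failure.
3. Take blanks of both liquids through everything, and derive a quantification limit for each.
4. Weigh the blotted pieces at the start and on days one and ten. A large gain that then recedes suggests degradation, although steady weight does not establish low release.
5. Spike the recovered liquids with ruthenium and dilute tenfold with 3.5% nitric acid. Drive off ethanol by sonicating for 90 minutes at 70 °C, restore the volume and run ICP-MS, correcting against the ruthenium.
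6. For each element, call the higher of the two concentrations C. If neither is quantifiable, use the higher quantification limit.
7. Scale by geometry. The test ratio is 500 cm²/L, so the estimated concentration in use is C × (area ÷ 20 L) ÷ 500. Your lead allowance gives a maximum area in cm² of 20,000 ÷ C, with C in μg/L. Even the existing design therefore needs C to be 10 or less.
8. Calculate likewise for other restricted metals, adopt the smallest area, and repeat borderline tests.

How closely ethanol mimics dairy products for elastomers is unsettled. If the answer would force a redesign, check it in your cream first.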